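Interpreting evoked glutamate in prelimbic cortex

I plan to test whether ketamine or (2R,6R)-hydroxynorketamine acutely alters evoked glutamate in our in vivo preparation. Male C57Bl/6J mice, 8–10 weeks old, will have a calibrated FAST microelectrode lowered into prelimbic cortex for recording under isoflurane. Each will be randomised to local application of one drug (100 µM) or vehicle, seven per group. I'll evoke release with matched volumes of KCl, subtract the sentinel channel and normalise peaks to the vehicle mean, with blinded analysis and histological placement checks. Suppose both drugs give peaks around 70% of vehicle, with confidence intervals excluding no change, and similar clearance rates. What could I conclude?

Your signal starts with KCl depolarising the tissue and releasing glutamate. Isoflurane dampens release at this step, but the vehicle mice receive it too, so at comparable depth it cannot itself create a 30% gap. It could modify the drugs' effect, although direct depolarisation bypasses much of the circuit activity it suppresses. That limits extrapolation to awake mice without undermining your comparison.

The glutamate then diffuses away or enters transporters, leaving only a fraction to reach the electrode. Faster uptake could lower the peak, but a change this large should also show in clearance, which is similar. Dilution by the applied fluid is shared with vehicle.

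At the electrode, glutamate oxidase generates peroxide, which gives the current, and the sentinel removes other electroactive signals. Subtraction would miss enzyme inhibition, but both drugs would need to cut sensitivity by about 30%, and there is no good chemical reason to expect that.

You could conclude that locally applied ketamine and (2R,6R)-hydroxynorketamine each acutely reduce KCl-evoked extracellular glutamate by about 30% in prelimbic cortex of anaesthetised male mice, most likely through reduced release. This would not establish a shared mechanism, equal potency or the same effect after systemic dosing.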